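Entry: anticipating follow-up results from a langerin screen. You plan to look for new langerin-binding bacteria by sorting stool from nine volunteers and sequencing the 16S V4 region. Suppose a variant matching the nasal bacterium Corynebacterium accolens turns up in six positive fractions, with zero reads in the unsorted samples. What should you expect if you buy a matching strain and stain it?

Test it in pure culture, along with every other species matching the variant, and be prepared for specific binding. A strain of *C. accolens* does bind langerin, so discarding this sequence for its nasal association or its absence from the input would lose a useful lead. Other matches may fail, since binders and non-binders can share a variant.

1. Keep the variant on a separate list without an enrichment score. There is no measured input value to divide by.
2. Stain each culture with langerin at 25 µg/mL and over 0–50 µg/mL, using buffer with 2 mM CaCl₂. Read by flow cytometry.
3. Run one parallel stain with 20 µg/mL mannan and another with 10 mM EGTA.

The outcome applies to that strain under your growth conditions. A positive result does not place it in the sort or in anyone's gut, and a negative one does not exclude binding by the sorted cells, whose glycans may differ.

Record the sequence and the strain as two findings, and accept a strain as a specific binder when both treatments block its staining.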